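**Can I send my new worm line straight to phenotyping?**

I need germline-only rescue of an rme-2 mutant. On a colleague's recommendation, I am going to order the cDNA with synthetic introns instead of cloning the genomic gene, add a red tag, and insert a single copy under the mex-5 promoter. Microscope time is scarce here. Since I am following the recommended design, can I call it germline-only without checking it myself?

**Best answer:** No, you still need to look. The genomic version can give intestinal signal, and your design is the first remedy to try. Native introns are only one possible cause, and the promoter fragment or insertion site could be responsible instead.

Image whole transgenic and age-matched untagged worms at identical settings, in red and another channel. Compare gut cells away from the gonad, where a clear excess in red alone means the tag is present. Confirm germline expression too, and claim germline rescue once your line rescues without that gut signal.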